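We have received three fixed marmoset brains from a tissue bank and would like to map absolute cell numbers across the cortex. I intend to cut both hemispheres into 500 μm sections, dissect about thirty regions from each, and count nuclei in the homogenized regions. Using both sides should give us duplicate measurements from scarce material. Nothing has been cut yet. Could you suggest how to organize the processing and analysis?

Cutting both hemispheres would leave you with no measure of recovery. Sectioned, finely divided cortex can come up about 25-30% short despite careful collection and no washes, and your duplicates could agree while sharing that deficit.

Keep one side of each brain unsectioned. Remove its cortex whole, homogenize it and count the nuclei. Process the other side as planned, using identical outer borders and white matter rules. Homogenize each region in a known volume and sample from the homogenizer itself.

For each marmoset, F is the intact total divided by the regional sum. Scale its regions by F before averaging, and publish the raw counts and factors. Look for similar factors across animals, and check the intact totals against independent counts with matching anatomy. The scaling assumes symmetry and equal proportional loss across regions and cell types.

Do not substitute the factor of roughly 1.4 used for 200 μm mouse sections. It is tentative even there, and your larger brains and thicker sections require their own calibration.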